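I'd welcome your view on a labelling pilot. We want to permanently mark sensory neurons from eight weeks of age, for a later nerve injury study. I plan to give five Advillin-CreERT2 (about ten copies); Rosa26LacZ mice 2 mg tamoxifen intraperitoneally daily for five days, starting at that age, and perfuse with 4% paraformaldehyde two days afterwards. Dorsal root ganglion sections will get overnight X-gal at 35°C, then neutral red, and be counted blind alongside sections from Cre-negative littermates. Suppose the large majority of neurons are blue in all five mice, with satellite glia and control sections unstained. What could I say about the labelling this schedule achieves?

Your Cre-negative sections share the fixation and overnight staining, so their blankness rules out endogenous galactosidase as the source of the blue. They lack the recombinase, though, so they can't reveal recombination that happened without tamoxifen, which ten transgene copies might encourage.

How much would that matter? To explain your result, leak would have to recombine a large share of the neurons by eight weeks. CreERT2 is largely held inactive without ligand, and Rosa26LacZ is not an especially easily triggered reporter, so a small minority is much more plausible. Any sensory neurons marked early would also still be marked before injury, which is what your study needs. A few oil-injected Cre-positive mice would put a number on this if you want to claim a strict onset.

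You could say that this schedule leaves the large majority of dorsal root ganglion neurons labelled by two days after the last dose, consistently across five mice, with no detectable satellite glial labelling. Most of that is very likely tamoxifen-induced, and the recombination is permanent. Report the counted percentage and go ahead, leaving a few weeks for tamoxifen to clear before injury.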